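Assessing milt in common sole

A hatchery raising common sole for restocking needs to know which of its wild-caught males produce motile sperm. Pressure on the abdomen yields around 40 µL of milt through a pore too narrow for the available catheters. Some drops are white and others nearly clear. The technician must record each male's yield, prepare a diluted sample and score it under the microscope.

Load the syringe with extender before stripping, using four times the expected yield, here 160 µL. Draw every drop straight into it, mix gently, and find the yield afterwards by subtraction. Milt expressed this way is hard to separate from urine, which appears to activate sperm prematurely. Dry collection lets damage accumulate during measuring, while discarding clear drops wastes usable cells. The evidence comes from motility in Senegalese sole, so for common sole, try both methods on each male in alternating order and compare motility fresh and after chilled storage.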